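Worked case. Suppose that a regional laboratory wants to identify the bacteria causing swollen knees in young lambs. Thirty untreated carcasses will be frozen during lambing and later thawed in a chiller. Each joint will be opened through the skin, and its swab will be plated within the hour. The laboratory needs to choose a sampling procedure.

Death of bacteria in transit is a common concern, but plating within the hour leaves little time for it.

The harder problem is that the blade must pass through a heavily populated coat before it meets the tissue of interest. A few seconds of heat probably fail to reach organisms deep in such a covering, and any that are dragged inward grow on the plate just as the true cause does.

In thawed piglets, searing alone leaves most joint cultures mixed. Wool and skin creases could give similar shelter in lambs, in which case the laboratory would blame too many skin organisms and overlook some pathogens. For lambs this is a suspicion, to be checked in the first batch.

Start from the piglet method, in which 70% alcohol precedes the flame and appears, on slender evidence, to halve mixed growth. Clip away wool, remove dirt and apply the alcohol. Let the site dry completely, since fibres can hold flammable liquid, and put the bottle and wipes elsewhere. Flame for 2–4 seconds, incise with a fresh sterile blade, and swab without touching the edges.

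To check the benefit, give paired normal-looking joints flame alone on one side and both treatments on the other. If alcohol helps, that side should yield fewer mixed cultures. Expect some contamination regardless, so in every lamb sample a normal-looking joint first, prepared like the swollen ones, and compare each organism's frequency between them.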